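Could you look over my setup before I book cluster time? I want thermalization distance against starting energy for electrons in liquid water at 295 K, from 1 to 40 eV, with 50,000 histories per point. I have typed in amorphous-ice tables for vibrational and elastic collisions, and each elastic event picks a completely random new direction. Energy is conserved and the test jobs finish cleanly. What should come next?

Replace the elastic table first. Isotropic sampling suits those ice values, but they turn electrons too slowly for liquid, inflating distances most below 20 eV. Scaling them cannot rescue your whole curve.

Take λ_el from liquid-microjet data, set σ_el = 1/(33.4 nm⁻³ × λ_el), and draw angles from the companion differential cross sections. Keep your vibrational losses.

Before booking, test your runs below 2.5 eV against photoinjection distances, and your 8–14 eV runs against radiolysis, about 7–8 nm root-mean-square. Experience elsewhere is mixed, so confirm both yourself.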